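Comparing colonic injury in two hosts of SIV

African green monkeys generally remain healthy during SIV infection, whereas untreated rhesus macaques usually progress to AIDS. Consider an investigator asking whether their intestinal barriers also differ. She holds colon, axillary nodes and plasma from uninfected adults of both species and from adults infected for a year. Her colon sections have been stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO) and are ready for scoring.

Establish each species' uninfected baseline before interpreting any infected animal. Healthy green monkeys have more lamina propria LPS and MPO than healthy rhesus, overlapping some chronically infected rhesus, despite intact epithelium and almost no LPS in peripheral nodes. A shared threshold would therefore diagnose disease in healthy animals. The size of the difference is uncertain, and diet, microbiota or staining batch may contribute, so process local controls together.

For each marker, average 100 × positive area / tissue area across 9–12 fields at 200×. Assess departure from baseline against variation between animals, using infected rhesus as the positive control.

Measure continuity on three or four stitched claudin-3 stretches at 100×, as 100 × damaged length / total length. Examine colon and axillary node with both LPS-core and E. coli antibodies. Corroborate with plasma LPS, soluble CD14 and intestinal fatty acid-binding protein.

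Barrier failure produces a rise above baseline, epithelial gaps and distant microbial products. Abundant but unchanged staining, without gaps or spread, indicates containment.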